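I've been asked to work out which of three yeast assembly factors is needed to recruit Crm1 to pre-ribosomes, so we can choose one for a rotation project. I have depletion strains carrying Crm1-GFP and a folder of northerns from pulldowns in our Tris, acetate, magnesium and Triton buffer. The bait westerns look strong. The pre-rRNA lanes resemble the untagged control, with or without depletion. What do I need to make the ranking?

First I must repeat the binding and washes in phosphate/NaCl buffer with EDTA, fluoride, vanadate and 0.2% NP-40. Our usual mixture suits assembly factors but can lose all of Crm1's pre-ribosome associations, so these blanks cannot rank anything. I'll change the whole formulation, since detergent alone may not suffice, and I needn't add Ran. Support for this is only qualitative, so I'll split an undepleted extract between both buffers. Once that control yields the known cargo RNAs, 27S and 20S, along with 35S, I can ask which depletion removes them.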